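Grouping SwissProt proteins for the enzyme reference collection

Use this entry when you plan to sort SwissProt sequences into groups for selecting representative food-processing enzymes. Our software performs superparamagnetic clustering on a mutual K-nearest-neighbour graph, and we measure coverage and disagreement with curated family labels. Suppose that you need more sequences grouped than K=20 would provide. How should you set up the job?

1. Cluster at K=2 first. One run at large K sacrifices accuracy on SwissProt.
2. Freeze the leaves, the clusters that melt without forming two or more subclusters of at least three. This protects existing assignments, which take most of the added errors when PDB is rerun from K=20 to all neighbours.
3. Carry forward each leaf's member with the smallest summed distance to its fellows, so that the leaf can still recruit.
4. Cluster these with the unassigned sequences at K=6, repeating for 20, 64 and all neighbours, to cover roughly 5–10% more than fixed K=20.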